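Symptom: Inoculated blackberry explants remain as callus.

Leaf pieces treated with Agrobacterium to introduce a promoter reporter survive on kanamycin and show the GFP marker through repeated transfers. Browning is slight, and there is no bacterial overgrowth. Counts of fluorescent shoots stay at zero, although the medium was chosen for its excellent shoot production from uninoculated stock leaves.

Infected tissue under selection may need a different auxin, so changing doses alone can fail. Repeat the medium screen using inoculated explants on kanamycin. Test IAA and IBA separately at 0.1–0.5 mg/L, in increments of 0.1, with 1.5, 2.0, 2.5 or 3.0 mg/L BA. Allow roughly 150 explants per combination, and leave their hormones unchanged from preculture through shoot formation. Choose by independent fluorescent shoots per inoculated explant. Support for IAA comes from a single grapevine cultivar, so check both auxins in blackberry.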